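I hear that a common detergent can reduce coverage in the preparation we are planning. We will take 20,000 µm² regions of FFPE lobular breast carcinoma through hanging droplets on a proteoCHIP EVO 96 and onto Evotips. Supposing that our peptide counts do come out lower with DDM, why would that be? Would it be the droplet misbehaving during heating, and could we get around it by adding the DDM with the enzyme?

The cause is unresolved. DDM may make the hanging droplet less stable by reducing its surface tension, or it may interfere further along, in C18 clean-up or LC-MS. Lower counts alone would not tell you which.

The pattern is clearer than its explanation. With this tissue and format, protein and peptide identifications are greatest at zero DDM, already lower at 0.02%, and lower again by 0.2%. The loss occurs whether the detergent goes in before or after decrosslinking, so adding it with the enzyme won't rescue you. Nor will swapping TEAB for ammonium bicarbonate, because it happens in both.

You can act without knowing the mechanism. Cover each region with 13 µL of 25 mM TEAB, and keep DDM out of both that and the trypsin/Lys-C. Reports from different labs are not uniform, so have your initial batch include at least five matched regions with 0.02% DDM and five without. Run a separate search for each condition, and compare protein groups, peptides and target counts. Adopt the DDM-free recipe unless detergent improves the counts you need beyond their replicate range.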